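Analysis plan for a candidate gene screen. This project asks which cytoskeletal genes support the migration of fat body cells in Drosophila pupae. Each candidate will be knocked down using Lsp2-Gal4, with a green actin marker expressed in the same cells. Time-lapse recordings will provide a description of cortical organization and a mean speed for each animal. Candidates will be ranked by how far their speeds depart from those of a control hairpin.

Because the marker binds the actin that propels these cells, it can alter the outcome being ranked. We will therefore use LifeAct-GFP, which leaves their speed without significant change. Utrophin-GFP and GMA-GFP both perturb migration, and only Utrophin-GFP betrays this through abnormal actin, making appearance and precedent inadequate grounds for selection. Since insertions may differ, we will first film nuclear mCherry animals with and without our reporter under identical conditions. Bias will be reported as (reporter speed / control speed) − 1, with a confidence interval treating each pupa as one replicate.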